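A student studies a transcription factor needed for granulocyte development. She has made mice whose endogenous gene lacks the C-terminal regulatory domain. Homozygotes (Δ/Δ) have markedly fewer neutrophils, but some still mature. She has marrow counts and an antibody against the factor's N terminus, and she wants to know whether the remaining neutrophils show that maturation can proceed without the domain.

**1. Why might these counts understate the requirement?**

Removing a domain that restrains the factor's own expression can raise protein two- to threefold. Abundant, weakened protein may carry some cells through a step they would fail at normal dosage, even in visibly affected mice.

**2. What should she breed and measure?**

From the outset, she should cross Δ/+ with null heterozygotes (+/−), while intercrossing Δ/+ for homozygotes. She should stain stage-matched precursors intracellularly and convert geometric mean fluorescence to R = (mutant − null)/(wild type − null), using conditional knockout cells if nulls die. Her main comparison against +/+ uses Δ/− or Δ/Δ, whichever has R nearer one. Doubled protein in homozygotes usually favors Δ/−. Measurement is essential because the supporting evidence comes from a single factor.

**3. What would indicate compensation?**

She should look for lower protein and fewer neutrophils in Δ/− than in Δ/Δ, with +/− close to normal. The homozygotes' remaining neutrophils would then probably owe something to excess protein. If Δ/− also overexpresses, even its defect may be an underestimate.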